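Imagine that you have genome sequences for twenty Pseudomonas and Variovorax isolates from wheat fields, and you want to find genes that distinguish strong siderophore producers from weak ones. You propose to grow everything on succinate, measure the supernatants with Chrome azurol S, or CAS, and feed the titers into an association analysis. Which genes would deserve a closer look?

Before you trust any gene on that list, think about what you have called weak. Changing the carbon source can move a titer fivefold, and strains disagree about which source is best. Your weak group could contain excellent producers that succinate doesn't suit. Moving everyone to glucose won't solve this, because a pseudomonad can be strongly positive on succinate and negative on glucose.

So give every isolate two flasks, one with 20 mM glucose and one with 30 mM succinate. Add a third with 5 mM benzoate if you can. Use M9-type medium with no added iron and the full 70 mM or so of phosphate, since cutting phosphate can sacrifice yield.

You handle phosphate's interference at the assay, by diluting supernatant and medium blank fivefold in water. Add reagent, read at 630 nm, and divide the drop from the blank by the blank. Convert that with desferrioxamine B standards in the same diluted medium, and multiply by five. Do this on days 3, 5 and 9, and build your gene search on each isolate's highest titer.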